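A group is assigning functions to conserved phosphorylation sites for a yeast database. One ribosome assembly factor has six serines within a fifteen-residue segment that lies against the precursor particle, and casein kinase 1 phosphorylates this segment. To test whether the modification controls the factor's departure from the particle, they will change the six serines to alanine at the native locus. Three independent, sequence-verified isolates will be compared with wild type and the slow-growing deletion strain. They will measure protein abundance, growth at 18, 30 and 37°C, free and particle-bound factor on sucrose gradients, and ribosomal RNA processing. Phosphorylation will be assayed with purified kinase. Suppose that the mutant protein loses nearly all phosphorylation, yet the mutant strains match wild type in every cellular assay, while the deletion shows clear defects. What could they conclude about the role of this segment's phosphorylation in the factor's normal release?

A normal phenotype is informative only if the assays could have shown a defect. The deletion shows that the factor matters and that its absence is detectable, while three verified isolates make a chance suppressor unlikely. Native expression and normal abundance argue against compensation by excess protein. The kinase assay indicates that the main target sites are gone, at least in vitro. I therefore accept that the mutant works, and probably leaves the particle fast enough to sustain assembly.

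But does it leave for the same reason as the wild type? The six serines occupy two fifths of a segment lying against the particle. Replacing them with alanine prevents phosphorylation, and also removes six hydroxyl groups that may form hydrogen bonds with RNA or protein there. If phosphorylation normally releases the factor by disrupting those contacts, the substitutions may have done part of the kinase's work in advance. The mutant could bind well enough through its other surfaces to function, then dissociate without the usual trigger.

In that case growth, processing and the proportion of bound factor could all look normal, even though the wild-type protein depends on phosphorylation every time it leaves. A severe loss of affinity would have appeared on the gradients, but a moderate one need not, since they show a steady-state distribution and give no release rate. The same results would also arise if the phosphorylation were irrelevant or another mechanism backed it up. I have no firm basis for choosing among these explanations.

To separate them, I would isolate particles carrying each form of the factor and time its release with active or inactive kinase. Mutant release without kinase activity, while wild type stays bound, would indicate a bypass. Equal kinase dependence would point to another target.

For now, they can conclude only that the six-alanine mutant supports apparently normal assembly under the conditions tested. I would enter that phenotype in the database and leave the role of this phosphorylation in normal release marked as unresolved.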